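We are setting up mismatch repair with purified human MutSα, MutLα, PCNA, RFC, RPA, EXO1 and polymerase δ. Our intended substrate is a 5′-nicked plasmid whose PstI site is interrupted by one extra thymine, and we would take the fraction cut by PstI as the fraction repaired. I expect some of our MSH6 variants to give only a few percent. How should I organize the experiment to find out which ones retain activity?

Use a cytosine-cytosine (CC) mispair if you can, and give each variant a matching reaction that lacks only polymerase. PstI nicks the insertion-free strand of an unrepaired extra-thymine site, so a nearby nick opposite can complete a break. This makes a small fraction look repaired in yeast reactions with magnesium and manganese and no Exo1 or Rad27. With human proteins and EXO1, that is a reason to check, especially at a few percent.

1. Keep the substrate, nucleotides, metals and every other protein in the no-polymerase tube. Dropping MutSα, MutLα, PCNA or RFC disables nicking and can give a deceptively clean lane. Run this tube with CC too, since nicked CC sites are still cut weakly.
2. Treat 100 ng of recovered DNA with the linearizing enzyme and 2 units of PstI at 37 °C for an hour. Percent cleaved is 100 × fragments / (fragments + full-length linear DNA).
3. Read the controls first. A clean one means this artifact needs no correction. Repeat any that shows fragments using endonuclease-dead MutLα. Loss of the bands implicates MutLα, whereas persistence points to the substrate, digest or protein purity.
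4. If you must keep the insertion and the background depends on MutLα, try subtracting the control value. This may remove too much, because polymerase may really repair some of those molecules.
5. Check mispair dependence separately, because polymerase δ can restore the site by strand displacement. Do not subtract a no-MutSα value. In yeast, Msh2-Msh6 suppresses displacement, so the proper control is its F337A mutant, which is defective in mispair binding but still suppresses. Human MutSα does not affect DNA2-promoted displacement, although DNA2 or conditions could explain that difference, so check how the corresponding human mutant behaves in your mixture.

Report the raw values side by side, and credit a variant with activity only when it reproducibly exceeds its own no-polymerase control and the signal depends on mispair recognition.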